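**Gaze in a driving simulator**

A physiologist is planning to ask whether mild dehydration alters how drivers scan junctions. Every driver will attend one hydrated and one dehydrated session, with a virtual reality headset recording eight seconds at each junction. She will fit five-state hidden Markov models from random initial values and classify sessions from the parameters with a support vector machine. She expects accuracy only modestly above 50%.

A single fit and permutation test could credit dehydration with a significant effect that another initialisation would not support. Permutations reuse the fitted models and leave that possibility unexamined.

Such reversals occur with two-second gaze on film stills, using three-state SMAC with HMM models, within-condition scaling, one principal component and linear discriminant analysis. There, the seed shifts accuracy by a few percentage points. Whether longer headset recordings share the problem is unresolved, and a narrow margin makes checking worthwhile.

Hold out both sessions of each driver together. Learn scaling, any components and the classifier from the remaining drivers, with conditions pooled for scaling. Refit all models under ten predetermined seeds. Test each against the same 2,000 shuffles, made by randomly swapping session labels within drivers. Should shuffled accuracy sit well above half, inspect preprocessing, reduce features and repeat.

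Present each seed's mean accuracy, shuffled accuracy and p value, along with the median across junctions tested separately. Proceed when verdicts match and the spread is small relative to the margin. When significance changes between seeds, examine junctions far below chance and report a fragile result.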